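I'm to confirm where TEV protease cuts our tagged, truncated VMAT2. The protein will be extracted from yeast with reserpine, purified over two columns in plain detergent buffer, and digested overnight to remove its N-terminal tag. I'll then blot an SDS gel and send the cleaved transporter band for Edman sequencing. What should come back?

The drug goes in early and is never replenished, so I can't assume that it stays with the protein. Even reserpine can be absent after such a purification, and any size shift it causes may mean a host complex, with no proof of occupancy or oligomers. Labs differ on this. For a bound structure, I'd dose the purified protein, which binds without a gradient, and check the density.

But an empty site can mislead only if the answer depends on occupancy. Mine depends on the order of residues in a denatured chain, which reserpine doesn't change, and SDS separates noncovalent partners. I'll run the preparation unchanged and expect the residues immediately following the TEV cut.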